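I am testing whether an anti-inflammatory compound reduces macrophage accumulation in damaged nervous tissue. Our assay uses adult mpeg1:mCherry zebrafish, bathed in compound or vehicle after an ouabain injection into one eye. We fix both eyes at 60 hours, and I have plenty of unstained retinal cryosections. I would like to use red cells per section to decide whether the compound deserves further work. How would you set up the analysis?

Make L-plastin-positive cells your endpoint. At 60 hours, a sizeable share of apparent macrophages can be mCherry-negative, even though the uninjected eye will suggest excellent labelling. If your compound also alters reporter expression, red counts could mimic or conceal an effect on accumulation.

Stain both treatment arms together with anti-L-plastin, a far-red secondary and DAPI. In three or four separated sections per eye, score all intact nuclei surrounded by antibody signal, omitting ingested dead nuclei and disregarding mCherry. Normalise to 100 µm of length along the base of the outer nuclear layer, since the drug might change swelling.

Next, run Mpx and H&E on neighbouring sections from each arm. You need few neutrophils and a predominance of irregular, vacuolated cells containing debris before interpreting the endpoint as macrophages plus microglia. If neutrophils are common, subtract their density.

The size of the reporter gap is poorly known, particularly under drug treatment. Record the proportion of L-plastin-positive cells lacking mCherry in each arm, but judge the compound on the antibody counts.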